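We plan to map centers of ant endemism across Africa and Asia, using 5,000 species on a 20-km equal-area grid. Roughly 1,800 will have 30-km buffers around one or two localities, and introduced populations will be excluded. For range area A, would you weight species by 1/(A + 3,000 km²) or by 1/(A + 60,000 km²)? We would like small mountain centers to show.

The familiar concern over so wide a region is that cells change size with latitude, but your grid prevents that.

I am more interested in the unequal evidence behind your measurements. When a nuisance variable moves a score, its extremes get mistaken for discoveries. A protein chain emerging from a ribosome can seem compact because it takes up little label, when it simply labels poorly even where exposed, possibly through shielding.

Your nuisance variable is scarcity of records, which makes ranges look tiny. Adding 3,000 still lets one buffer outweigh a 150,000-km² range about 26 times, so collecting sites would rival your mountains.

Start with 60,000, which cuts that to about three. The constant must approach the ranges these ants might really occupy, many times the buffer area. It is a judgment from maps, so also try 0, 5,000, 15,000, 30,000 and 120,000. Use the least damping that dissolves most isolated specks and leaves your well-documented mountain centers standing.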